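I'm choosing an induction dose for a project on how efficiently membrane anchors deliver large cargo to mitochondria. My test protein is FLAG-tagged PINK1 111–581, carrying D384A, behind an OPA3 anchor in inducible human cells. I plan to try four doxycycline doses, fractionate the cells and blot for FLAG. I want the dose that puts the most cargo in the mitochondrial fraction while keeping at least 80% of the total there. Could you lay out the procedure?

Your FLAG blot is the right measurement. Trouble with OPA3-anchored PINK1 arises when its amount is taken as evidence of signaling, because in human cells it can be abundant yet inactive, although labs differ on that. Your cargo carries D384A, so it is kinase-inactive by design, and you are asking only where it ends up. Go ahead as planned.

1. Seed equal numbers of cells for the four doses and an uninduced sample. Induce all the dishes for the same period, such as 24 hours.

2. Wash and collect the cells in cold saline, then homogenize them on ice in isotonic sucrose buffer with protease inhibitors.

3. Spin at about 800 × g for 10 minutes at 4 °C to remove nuclei and unbroken cells. Save some supernatant as the input.

4. Spin the remainder at about 10,000 × g for 10 minutes. Keep the supernatant, wash the mitochondrial pellet once and resuspend it in a recorded volume.

5. Load equal cell equivalents of input, supernatant and pellet. Loading equal protein would overrepresent the pellet and inflate the apparent delivery.

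6. Probe for FLAG, a mitochondrial marker such as VDAC and a cytosolic marker such as GAPDH. Subtract background and quantify within the detector's linear range.

7. Divide pellet FLAG by input FLAG, then divide that by the same ratio for VDAC. This gives the share of cargo traveling with mitochondria, corrected for organelles lost during preparation.

8. Divide pellet FLAG by pellet VDAC to compare the amount delivered between doses on the same blot.

Average both quantities over three independent inductions. Among the doses with a corrected share of at least 0.8, choose the one with the highest FLAG-to-VDAC ratio in the pellet.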